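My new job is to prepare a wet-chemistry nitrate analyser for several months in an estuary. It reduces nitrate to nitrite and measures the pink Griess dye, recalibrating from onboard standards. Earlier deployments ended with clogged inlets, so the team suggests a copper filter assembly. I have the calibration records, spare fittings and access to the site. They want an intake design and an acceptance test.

My first instinct is to fit the copper and run standards through it, but that could approve an intake that reads badly low in the field. Leached copper joins the reaction, and Cu(I) probably destroys the diazonium intermediate catalytically. That explanation has not been confirmed directly, so I want a test that measures the loss itself.

The reductant matters. Vanadium(III) makes Cu(I) from Cu(II), and I could expect to lose roughly 20–40%. Cadmium tolerates plenty of Cu(II), yet estuarine thiols and chloride seem to stabilise Cu(I), and losses can reach about 90%. Clean standards and Cu(II) spikes would therefore give a cadmium system a false pass. A copperised column proves nothing either, since the cadmium beneath protects its coating from corrosion.

This is my plan.

1. I will specify 0.45 µm polyethersulfone in a plastic holder and guard, with no copper, brass, bronze or copper paint near the sampled water. An open copper guard might be less harmful, but no safe spacing is known.
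2. I will manage clogging by changing filters, confirming the interval on site and adding mechanical cleaning if necessary.
3. Before accepting any biocidal part, I will collect fresh site water spanning the tidal salinities. I will measure each batch repeatedly through that part and an all-plastic intake, with realistic standing times. This is the test that matters most.
4. I will calculate 100 × (candidate/plastic − 1) for each batch and reject the part if the percentage loss exceeds replicate scatter.
5. I will also challenge copper parts with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol. Humic acid is no substitute.
6. After launch, I will take simultaneous bottles away from the inlet and plot the disagreement against salinity.

Believable tidal curves will prove little, and onboard standards bypass the inlet. Nor can I rescue the record with one factor, because the loss tends to increase with salinity.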